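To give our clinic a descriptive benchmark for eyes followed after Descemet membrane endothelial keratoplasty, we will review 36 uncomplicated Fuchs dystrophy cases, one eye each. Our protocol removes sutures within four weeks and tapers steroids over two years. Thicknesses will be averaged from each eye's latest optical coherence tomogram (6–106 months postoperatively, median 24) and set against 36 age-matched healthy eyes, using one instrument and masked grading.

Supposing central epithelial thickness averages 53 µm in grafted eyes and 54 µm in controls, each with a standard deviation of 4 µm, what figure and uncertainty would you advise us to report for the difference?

The observed difference is −1 µm. With 36 independent eyes per group, its standard error is 4 × √(2/36), or 0.94 µm. Multiplying by the t value of 1.99 for 70 degrees of freedom gives a margin of 1.9 µm.

If this benchmark proved misleading despite masking, age matching and a single instrument, the likeliest unseen cause would be the choice of each eye's latest scan. That pools eyes still receiving steroids with eyes years beyond treatment. However, sutures are gone at least five months before the earliest scan, the epithelium renews within weeks, and oedema has normally settled by then. Even a 2 µm treatment effect in half the eyes would shift the mean by only 1 µm, and that mixture belongs in a description of the clinic's follow-up population.

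A second unseen cause could be segmentation, because OCT commonly includes a few micrometres of tear film in the epithelium. This largely cancels between groups. Concealing a meaningful difference would require a systematic boundary error of several micrometres in grafted eyes alone, which is unlikely in uncomplicated, cleared corneas.

The advised report is that central epithelium was 1.0 µm thinner in grafted eyes, a difference of −1.0 µm (95% confidence interval −2.9 to +0.9 µm; p ≈ 0.29). It should accompany the group values of 53 ± 4 and 54 ± 4 µm (mean ± SD) and be labelled as applying to uncomplicated Fuchs cases at 6 to 106 months, median 24. No difference is evident, and mean thinning beyond about 3 µm is unlikely.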